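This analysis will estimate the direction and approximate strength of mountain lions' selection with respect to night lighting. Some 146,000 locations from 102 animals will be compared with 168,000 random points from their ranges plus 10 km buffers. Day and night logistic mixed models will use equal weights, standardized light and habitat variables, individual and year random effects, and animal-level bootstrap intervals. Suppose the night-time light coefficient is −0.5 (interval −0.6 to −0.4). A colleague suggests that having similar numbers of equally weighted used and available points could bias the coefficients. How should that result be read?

Let's begin with what logistic regression was built for, which is true cases and non-cases. Our available points are a sample of the landscape, so the fitted probabilities depend on how many we drew. The colleague's concern comes from the advice to use very many available points, or weight them heavily, so that the fit approaches a point-process model.

What do we need for the slopes? If use is proportional to availability times an exponential function of the covariates, the log odds of a point being used are linear in those covariates. The ratio of used to available points then enters only the intercept, even at one to one. If that functional form is imperfect, the ratio can shift the slopes somewhat, but explaining away −0.5 would take a severe distortion, and similar sample sizes give us no reason to expect one.

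We also rely on the random points describing availability well. We have 168,000, or roughly 1,600 per animal, which should cover a broad, spatially smooth feature such as lighting adequately for an approximate pooled estimate. Refitting with more points or heavy weights would probably refine the number without changing its meaning.

Finally, the ordinary method assumes independent observations, whereas successive fixes are correlated. That could make naive intervals much too narrow, but bootstrapping whole animals preserves the dependence and addresses it.

We should read the result as clear selection against lit places at night. With the other covariates held constant, one standard deviation more light multiplies relative selection by exp(−0.5), or about 0.61, with an interval of about 0.55 to 0.67. That is roughly 40% lower relative use, compared with what is available in the buffered ranges. It is an association and gives no absolute probability of use, but the equal weighting does not undermine it.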